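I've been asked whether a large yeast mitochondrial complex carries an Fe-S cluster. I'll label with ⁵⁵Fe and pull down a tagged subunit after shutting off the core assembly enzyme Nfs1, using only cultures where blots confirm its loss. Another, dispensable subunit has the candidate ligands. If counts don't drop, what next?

Incomplete shutoff would be the obvious suspect, but the blots exclude it.

I'm disturbing something so central that it could reach my readout by another path. In fly wings, excess TOR growth signalling lowers two standard markers of the regulator Yorkie without detectably reducing its activity, possibly through a cell-death response.

My other path would be iron uptake. Depleting a core factor in mammalian cells can raise pull-down counts despite a real cluster, probably through mitochondrial iron aggregates. Yeast accumulate iron too, so I might wrongly dismiss this cluster.

The mammalian reports conflict, and for yeast this is my suspicion. I'll check lysate ⁵⁵Fe and an unrelated tagged mitochondrial protein with Nfs1 off. Then I'll leave Nfs1 on and remove the ligating subunit. Provided lysate iron per milligram stays similar, specific counts should approach background. I'll blot for bait and partners in case assembly fails too.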